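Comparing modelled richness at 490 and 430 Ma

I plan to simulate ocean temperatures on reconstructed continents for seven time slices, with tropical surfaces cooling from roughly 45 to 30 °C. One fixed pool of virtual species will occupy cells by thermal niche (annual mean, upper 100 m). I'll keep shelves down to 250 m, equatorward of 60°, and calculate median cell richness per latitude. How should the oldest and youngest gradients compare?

A virtual organism experiences only its cell's annual mean temperature over the upper 100 m. It meets no seasonal extremes, journeys or waits between slices, and its tolerance never evolves, so it is counted wherever that temperature suits it. At 490 Ma, tropical water near 45 °C excludes most species with realistic marine animal tolerances. Depth averaging offers perhaps a few degrees of relief, but higher latitudes remain much more hospitable. By 430 Ma, the tropics fall within many more niches.

Uncertain shelf placement could alter which cells are sampled. However, median cell richness does not accumulate with shelf area, and an organism responds identically to equally warm cells. Misplacement could shift a peak or make a sparsely sampled band noisy, but temperature differences of a few degrees along a latitude are unlikely to outweigh 15 °C of cooling.

The oldest gradient should therefore be reversed relative to today's, with impoverished tropics and richness rising towards middle or high latitudes within the 60° limit. The youngest should look more modern, with much richer tropics and a peak shifted towards low latitudes, possibly retaining a shallow equatorial dip. Exact peak positions depend on the pool's thermal limits.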